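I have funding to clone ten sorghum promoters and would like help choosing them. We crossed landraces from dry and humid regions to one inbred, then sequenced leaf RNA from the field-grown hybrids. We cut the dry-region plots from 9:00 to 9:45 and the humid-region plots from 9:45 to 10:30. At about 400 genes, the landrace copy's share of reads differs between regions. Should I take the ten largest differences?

Two alleles in one cell can respond differently as the morning advances, so their ratio can drift. Within ninety minutes, more genes may shift with sampling order than differ by origin. Your groups never overlap in time, so the ranking is confounded and adjustment cannot reliably rescue it.

Hold off on cloning. Resample with the regions alternating, ideally from adjacent pairs in randomised blocks, and record order and team. With precision weights, fit log2(landrace/inbred) = region + block + team + cubic order within team. Choose promoters from the adjusted region effects.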